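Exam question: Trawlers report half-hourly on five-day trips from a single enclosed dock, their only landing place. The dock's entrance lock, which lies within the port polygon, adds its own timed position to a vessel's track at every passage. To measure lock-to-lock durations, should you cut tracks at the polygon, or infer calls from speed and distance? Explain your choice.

Model answer: The reporting interval is no obstacle, being tiny beside five days. More relevant is the reliance on one obligatory sign, which loses any true case without it, as when fly mutants are discarded for showing no obvious DNA deletion. Trawler transmitters can fall silent in port despite regulations, so polygons ordinarily risk merging trips, and hidden calls must be recovered from gaps, travel times and landings.

For that to happen, a call must be able to leave no record inside the polygon. Here the lock writes one on entry and another on exit, whatever the transmitter does. Choose the polygon, and measure each trip from its outward lock record to its inward one.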